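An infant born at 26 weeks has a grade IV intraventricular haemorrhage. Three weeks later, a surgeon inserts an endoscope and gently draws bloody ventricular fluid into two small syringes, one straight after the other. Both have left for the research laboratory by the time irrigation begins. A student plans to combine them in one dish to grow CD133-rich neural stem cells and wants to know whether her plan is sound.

**1. Pooling is routine, but when is it a mistake?**

It is a mistake when lavage fluid joins the initial cerebrospinal fluid. Lavage tends to give cultures with less than half the CD133-positive proportion, so adding it probably reduces purity.

**2. Could either syringe contain lavage?**

No. Both were filled before irrigation started, so both contain undiluted haemorrhagic fluid.

**3. How should she proceed?**

She should combine them as planned, spin at 370 × g for 10 minutes and plate on Matrigel in neural stem cell medium. Discarding the second syringe would only lose cells.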